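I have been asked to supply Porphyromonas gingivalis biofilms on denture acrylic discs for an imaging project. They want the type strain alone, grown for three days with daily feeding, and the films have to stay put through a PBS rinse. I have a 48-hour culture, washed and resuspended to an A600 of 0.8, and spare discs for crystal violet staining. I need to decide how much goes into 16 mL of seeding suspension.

Most people would give a slow anaerobe a generous start, around 0.2. On plastic coverslips, though, dense seeding can leave less biofilm or none, while 0.01 establishes despite daily feeding. I will start there: 0.01 × 16 mL ÷ 0.8 means 0.2 mL of stock plus 15.8 mL of pre-reduced medium. The evidence comes from one laboratory and may not hold on acrylic, so I will also compare densities from 0.003 to 0.3 by staining rinsed discs. If I get cloudy wells and bare discs, I will try fewer cells first.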